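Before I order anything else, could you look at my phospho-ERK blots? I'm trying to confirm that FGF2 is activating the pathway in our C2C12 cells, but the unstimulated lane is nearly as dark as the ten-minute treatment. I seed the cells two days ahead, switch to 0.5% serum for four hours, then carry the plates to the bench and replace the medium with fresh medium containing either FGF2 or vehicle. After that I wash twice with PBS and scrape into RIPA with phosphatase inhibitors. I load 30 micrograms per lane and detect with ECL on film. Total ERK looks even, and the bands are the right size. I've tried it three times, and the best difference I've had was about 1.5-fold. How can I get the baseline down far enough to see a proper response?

My best bet is that the medium change is stimulating your control. Fresh medium, especially with serum, plus the temperature and pH shifts at the bench, can activate ERK within minutes. Leave the starvation medium on and add FGF2 from a small, prewarmed 100-fold stock to a final 10 to 20 ng/ml. Treat the vehicle identically, rock once and return the plates straight to the incubator.

If that isn't enough, these are the next suspects:

- Starvation may be incomplete. Rinse twice with warm serum-free DMEM, then starve for four to six hours in DMEM with 0.1% BSA. Aim for 60 to 70% confluence, since crowded C2C12 cells begin differentiating.
- The film may be saturated, which compresses real differences. Load 10 micrograms and take short exposures, or use a digital imager.
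- Washing may activate ERK, particularly with room-temperature PBS. Put each plate on ice, rinse once with ice-cold PBS and lyse immediately.

Start by rerunning your existing lysates at 5, 10 and 20 micrograms. If the difference widens at lower loading, detection is part of the problem.

Then run one experiment with five conditions: untouched starved cells, your usual vehicle medium change, spiked vehicle, spiked FGF2 and ten minutes of 10% serum as a positive control. Use separate dishes so that handling one doesn't disturb the others. If only the medium change raises the baseline, you have your answer. If untouched cells are also high, try overnight starvation in 0.1 to 0.2% serum, keeping the cells sparse. If the baseline is low and serum works but FGF2 doesn't, thaw a new aliquot and test 5, 10 and 20 minutes. FGF2 loses activity with warming and repeated thawing, so store single-use aliquots with 0.1% BSA.

You shouldn't need to order anything yet. If you already have U0126, 10 micromolar for 30 to 60 minutes will show you how low the signal can go.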